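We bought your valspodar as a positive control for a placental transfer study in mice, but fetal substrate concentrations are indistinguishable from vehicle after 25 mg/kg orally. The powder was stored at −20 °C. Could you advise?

The likeliest cause is too little valspodar in the circulation when your substrate reached the placenta. Storage at −20 °C is appropriate, but the compound is very poorly water soluble, and 25 mg/kg may give incomplete inhibition.

The quickest check is the substrate's brain-to-plasma ratio in the dams, if you kept the tissue. Brain usually responds far more strongly than the fetus, so an unchanged ratio points to dosing or substrate choice, while a clear rise points to a small placental effect.

These are the causes we would work through, in order:

- The formulation or dose may be inadequate. Dissolve the powder fully in ethanol, add a surfactant such as Kolliphor EL, and dilute slowly with water, starting from about 1:1:8 by volume. Prepare it fresh, check for precipitate, and give 50 mg/kg at 10 mL/kg. Confirm tolerability in a few dams and match the vehicle in controls, since surfactants can alter substrate disposition.
- The timing may be off. Give valspodar about two hours before the substrate to allow absorption. Dose the substrate intravenously if possible, and start with sampling at one hour.
- The assay window may be too narrow. Even complete P-gp loss raises fetal digoxin only about twofold or less, probably because slender, poorly membrane-permeable drugs bypass the pump through gap junctions between the mouse placenta's two syncytial layers. Partial inhibition is then easily missed. Use six to eight litters per group and normalise to maternal plasma. Bulky, lipophilic paclitaxel gives a wider window, but keep its dose low because valspodar slows its clearance, and check its protein binding in each group.
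- Your substrate may also be exported by Bcrp, which valspodar largely spares. Elacridar inhibits both transporters and is the better control in that case.

Before using more pregnant animals, try the revised regimen against vehicle in three nonpregnant females per group, measuring brain and plasma. If a known P-gp substrate still shows no response, send us the lot number and formulation details so we can look into the material. Mdr1a/b heterozygous crosses offer a fallback that needs no inhibitor.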